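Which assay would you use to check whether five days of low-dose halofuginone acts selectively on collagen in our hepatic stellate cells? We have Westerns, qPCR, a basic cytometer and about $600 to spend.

I'd use a puromycin incorporation Western (SUnSET) alongside a collagen I blot. Halofuginone inhibits prolyl-tRNA synthetase, so the key question is whether collagen falls while overall protein synthesis holds up. An anti-puromycin antibody and puromycin should fit your budget.

Run vehicle, your dose, and doses threefold either side, sampling on days one and five in three independent experiments. Pulse with 1 µM puromycin for 30 minutes with the drug still present. Include a no-puromycin well and one pretreated with 50 µg/mL cycloheximide for 15 minutes, and normalise whole-lane signal to total protein staining. Blot collagen in both lysate and medium, correcting the latter for cell number.

Lower collagen with preserved puromycin labelling supports selectivity, whereas a parallel fall indicates general translation inhibition. Steady actin can't settle this, because it is long-lived and equal loading hides global losses. Nor can phospho-eIF2α or a short-lived protein, since neither measures a synthesis rate. If labelling falls, titrate cycloheximide to the same deficit for all five days, replacing drug and medium daily in every arm, and see whether collagen drops as much. Add qPCR for COL1A1, ACTA2 and ASNS to see whether there is also broader stellate cell deactivation or an amino acid starvation response.

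If cells are scarce, OPP labelling on your cytometer gives synthesis per cell, though the kit could take most of your money.

Keep the medium, serum lot and feeding times constant, since proline competes with halofuginone, and supply fresh ascorbate at 50 µg/mL daily so collagen is secreted properly.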